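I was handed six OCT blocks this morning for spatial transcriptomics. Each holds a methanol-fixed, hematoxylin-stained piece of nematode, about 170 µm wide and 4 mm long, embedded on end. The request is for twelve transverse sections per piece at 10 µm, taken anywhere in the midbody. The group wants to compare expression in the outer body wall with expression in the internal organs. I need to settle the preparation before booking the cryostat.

Normally I would mount the molded block and align its face with the blade, which leaves any tilt of the specimen inside uncorrected. That matters when a thin worm has to be cut lengthwise. The number of full-length sections is about (d − L tan θ)/t, using diameter, length, tilt and section thickness, and at these dimensions it reaches zero near 2.4°. For such a job I would re-embed the piece on OCT already cut flat on the chuck.

These sections are transverse, though. The blade only has to cross the worm's width, and it will do that even if the piece leans. A 5° lean stretches the profile by a factor of 1/cos 5°, which is less than half a percent. Twelve sections use just 120 µm of a 4 mm piece. Re-embedding would add handling for practically no gain, so I will use the blocks as they are.

1. I will let each block reach cutting temperature and find the stained end of the worm.
2. I will freeze the block onto a chuck with that end toward the blade, align the face as usual and lock the head.
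3. I will trim until tissue appears, and continue past any damage at the cut end.
4. I will check one section on plain glass, looking for a closed ring of body wall with the organs in place.
5. I will pare down the spare OCT and collect twelve 10 µm sections within the capture area. Their OCT borders must not overlap, or they may attach poorly.
6. I will keep the slide cold, record the section order and continue with the platform's protocol, saving some neighboring sections for our routine RNA quality check.

An ordinary cryostat session will cover it.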